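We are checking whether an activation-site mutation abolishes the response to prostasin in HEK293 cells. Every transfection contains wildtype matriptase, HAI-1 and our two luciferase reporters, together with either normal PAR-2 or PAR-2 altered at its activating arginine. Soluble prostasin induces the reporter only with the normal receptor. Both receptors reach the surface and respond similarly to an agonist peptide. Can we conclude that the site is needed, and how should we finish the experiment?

Yes, that reading is reasonable, and you can keep your stimulus. Soluble prostasin becomes misleading when matriptase itself is locked as a zymogen, because that form can stay silent unless active, membrane-anchored prostasin is coexpressed. Your matriptase is wildtype throughout. The mutation is in the receptor, so both groups have the same working proteases upstream.

Finish with an ordinary dose series of soluble prostasin, running both receptors on the same plate with identical exposure times and HAI-1 amounts. Serum-starve overnight before treatment. Include vehicle, wells without PAR-2 plasmid, and catalytically dead S805A matriptase. Add no-matriptase wells for each receptor and dose, and divide each firefly/Renilla ratio by that matching background. Repeat with independent transfections.

Keep the agonist peptide on every plate, because it shows that the altered receptor can signal when proteolysis is bypassed. If that receptor remains unresponsive across the prostasin series, report that the response requires the PAR-2 activation site. Leave open which protease makes the cut, since the reporter cannot tell you.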